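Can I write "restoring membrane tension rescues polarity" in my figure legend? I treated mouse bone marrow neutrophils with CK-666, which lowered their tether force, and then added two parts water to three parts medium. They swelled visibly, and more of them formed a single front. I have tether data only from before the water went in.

Not yet, because neither swelling nor rescue shows that tension recovered. Your dilution should demand at most about 40% more surface, while neutrophils carry roughly 100% spare. Those wrinkles can apparently flatten without lasting tightening, even in cells that start slack.

Other groups' results are mixed, so test yours by pulling tethers from the same cells before and after dilution, with an isotonic mock addition. Report the force ratio and its confidence interval. For now, write "hypotonic treatment improves polarity," since shape, curvature or osmotic effects could be responsible.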